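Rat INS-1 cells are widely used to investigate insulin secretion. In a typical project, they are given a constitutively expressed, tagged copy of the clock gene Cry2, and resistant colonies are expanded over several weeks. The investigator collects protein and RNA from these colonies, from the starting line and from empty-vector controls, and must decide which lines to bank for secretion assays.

Choose these lines by target repression, and never make extra total CRY2 a condition for further testing. Like CRY1, CRY2 inhibits CLOCK-BMAL1 and thereby reduces transcription of its own gene and of its protective PER partners. With CRY1, stable expression can leave less protein than the starting cells contain, although message is up tenfold and targets are repressed. The evidence is narrow, and CRY2 may differ, so compare abundance with activity across your own independent clones.

Begin with a tag blot and pass any colony with full-length product. Next, use a CRY2 antibody to quantify the native band, the tagged band and their sum, rejecting nothing on this basis. Measure Dbp mRNA in all passing colonies by 2^(−ΔΔCt). Avoid glycolytic reference genes, which cryptochromes can repress.

Bank lines whose Dbp reduction consistently exceeds control variation, preferring those in which PER1 and PER2 decline and BMAL1 rises. Leave insulin secretion out of the selection. Report the lines as having increased CRY2 activity, which need not mean increased abundance.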